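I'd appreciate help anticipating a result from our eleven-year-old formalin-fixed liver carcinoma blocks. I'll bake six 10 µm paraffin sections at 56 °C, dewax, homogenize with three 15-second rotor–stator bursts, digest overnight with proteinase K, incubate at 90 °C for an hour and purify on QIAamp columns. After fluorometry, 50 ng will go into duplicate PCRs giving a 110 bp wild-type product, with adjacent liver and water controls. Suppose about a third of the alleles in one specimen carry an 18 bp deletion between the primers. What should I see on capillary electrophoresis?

Let's follow one copy of the target. Formalin crosslinks it to protein, and over eleven years it collects nicks and damaged bases. Baking at 56 °C adds little. The rotor–stator tears tissue and shears long DNA, but a stretch of 110 bp is far too small to be broken that way. Proteinase K then frees it, and the hour at 90 °C reverses many formaldehyde adducts at the cost of a few more breaks.

Do enough copies arrive readable? Our 50 ng is roughly 15,000 haploid genomes. Even if only 1% can be copied across the target, we have 150 templates, about 50 carrying the deletion. We would need to fall to around ten templates before dropout became a real concern. Badly fixed tissue can get there, but routine blocks of this age usually support such a short product.

Next we ask whether the deleted copy has an advantage. It needs only 92 intact bases, so it survives a little more often. With a blocking lesion roughly every 100 to 200 bases, it gains about 10 to 20%, moving its share from 33% to around 35 to 38%. PCR may favour it slightly too, but we would need a twofold advantage just to make the peaks equal.

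Finally, in the late cycles a deleted strand can pair with a wild-type one. Denaturing capillary electrophoresis separates them again. On a native system, these heteroduplexes can add slower peaks, but the two true products remain visible.

So we should see two clearly resolved peaks in both duplicates, the wild type at about 110 bp and the deletion at about 92 bp. Their areas should be roughly two to one, with the shorter product perhaps slightly overrepresented. Adjacent liver should show only the 110 bp peak if the deletion is somatic, and water should give no product.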